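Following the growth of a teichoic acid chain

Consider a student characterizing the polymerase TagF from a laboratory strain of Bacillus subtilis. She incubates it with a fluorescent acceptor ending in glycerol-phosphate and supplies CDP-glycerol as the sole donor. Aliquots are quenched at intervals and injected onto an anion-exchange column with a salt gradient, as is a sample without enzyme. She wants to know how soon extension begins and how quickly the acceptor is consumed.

Short products can hide under the acceptor peak when a polymerase alternates neutral galactose, which shortens retention, with glycerol-phosphate, which lengthens it. Such reactions call for a high-percentage gel. Here, however, CDP-glycerol is the only donor, so every added residue is charged and the products elute progressively later.

The student should read the chromatograms in the ordinary way. She locates the acceptor using the enzyme-free sample, divides the area of the later peaks by the combined acceptor and product area, and plots that fraction against time. The initial slope, multiplied by the starting acceptor concentration, gives the consumption rate.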